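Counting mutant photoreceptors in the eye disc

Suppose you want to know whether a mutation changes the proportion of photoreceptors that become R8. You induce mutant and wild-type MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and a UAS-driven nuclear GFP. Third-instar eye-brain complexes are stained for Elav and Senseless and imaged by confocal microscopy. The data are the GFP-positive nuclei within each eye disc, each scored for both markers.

Count the nuclei in the usual way. Extra care is needed when larval axons are scored with GMR-Gal4 and membrane GFP, because Bolwig's nerve, the larval optic nerve, is labeled despite Tub-Gal80 and puts one green bundle in the optic stalk even without clones. Here, however, the objects counted are nuclei in the disc. The nerve's cell bodies lie near the mouth hooks, so it contributes none. For each disc, divide the number of nuclei positive for GFP, Elav and Senseless by the number positive for GFP and Elav, then compare genotypes.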